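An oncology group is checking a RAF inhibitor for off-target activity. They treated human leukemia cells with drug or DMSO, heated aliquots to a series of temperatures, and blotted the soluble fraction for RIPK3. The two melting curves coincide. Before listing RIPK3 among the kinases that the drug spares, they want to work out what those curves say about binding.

Each band measures protein that remains soluble after heating. Curves therefore separate only if the drug binds and that binding detectably changes heat-induced aggregation. Coinciding curves mean that either condition may have failed.

Inferring no binding thus requires a known ligand that moves the curve. The natural candidate, GSK′872, binds purified RIPK3, yet endogenous human and mouse RIPK3 still track vehicle at 20 µM. The reason is unknown, and the limited blot evidence could hide small shifts. Still, a true binder can evidently give the group's result.

It follows that the decision belongs where GSK′872 responds, on recombinant human kinase domain. Melt it with SYPRO Orange, testing threefold drug dilutions from 30 µM beside 30 µM GSK′872. Fit each trace up to its peak with a Boltzmann sigmoid, whose midpoint is Tm, and calculate ΔTm = Tm(drug) − Tm(vehicle). Then measure kinase activity by ADP detection, taking 1 µM GSK′872 as full inhibition. If the reference shifts and inhibits while the drug does neither, the drug probably spares this kinase domain.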